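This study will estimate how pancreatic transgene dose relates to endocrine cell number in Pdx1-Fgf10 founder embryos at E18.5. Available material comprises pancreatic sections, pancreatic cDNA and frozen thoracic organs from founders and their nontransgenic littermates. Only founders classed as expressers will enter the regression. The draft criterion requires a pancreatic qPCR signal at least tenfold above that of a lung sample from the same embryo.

Lung signal can arise from real expression, apparently because FGF10 maintains early lung cells whose weak Pdx1 activity would normally cease. We anticipate lung malformation in around half of founders, so the draft criterion could exclude true expressers and distort the regression.

We will instead define background using transgene-specific qPCR on nontransgenic littermate pancreas, with no-reverse-transcriptase controls for founders. Every lung lobe will be inspected and assayed separately as an outcome, since involvement may be limited to one. Because the mechanism is unconfirmed, reserved tissue will be co-stained for PDX1 and FGF10.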